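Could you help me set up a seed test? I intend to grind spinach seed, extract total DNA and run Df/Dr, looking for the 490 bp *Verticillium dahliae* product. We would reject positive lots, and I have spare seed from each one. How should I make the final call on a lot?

Treat a band as provisional. In one laboratory's pure-culture work, *Gibellulopsis nigrescens* can give that same product, for unknown and possibly local reasons. In seed extracts this is a risk to check, so run known *G. nigrescens* DNA beside *V. dahliae* and blanks. A screen validated under your conditions remains useful.

Plate spare seed from positive lots and purify candidate colonies. Appearance plus a band can still mislead, so sequence their ITS1/ITS4 products, align with trusted references, trim equally and build a tree rooted on *G. nigrescens* NR_149327. Call a lot confirmed only when an isolate groups with *V. dahliae*.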